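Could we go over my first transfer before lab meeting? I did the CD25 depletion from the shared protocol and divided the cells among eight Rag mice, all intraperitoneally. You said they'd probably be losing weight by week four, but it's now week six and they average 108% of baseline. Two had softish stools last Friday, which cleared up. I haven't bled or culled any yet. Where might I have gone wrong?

You may have done nothing wrong. Week four may have been optimistic, since smaller doses can take eight to ten weeks. Still, I'd check these, likeliest first:

1. The dose may have been off. Work out what each mouse received, and whether the protocol included CD4 enrichment. The usual purified dose is 400,000 to 500,000 naive CD4 cells, which make up only about a tenth of splenocytes. Without enrichment, aim near 20 million depleted splenocytes, as too many can also fail. Around 40 million can prevent colitis, because a large CD4 pool, with B cells and residual Foxp3+ cells, rebuilds Tregs. Your threshold may differ, so pilot any new dose.
2. Too many Tregs may have remained. Stain leftover cells or a mock prep for Foxp3, aiming for about 1% of CD4s or less. Next time, use a naive CD4 kit or sort.
3. Your flora may support little disease. Check Helicobacter status, antibiotic exposure and whether the model works in that room.

Missed injections are unlikely to explain all eight.

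Bleed them this week for CD45, TCR beta, CD4 and Foxp3, and measure fecal lipocalin-2 against untransferred Rags. Few T cells suggests poor dose or viability, while plentiful Tregs suggests carryover or too many splenocytes. Good engraftment with raised lipocalin-2 suggests colitis is developing, and normal lipocalin-2 with few Tregs points toward flora.

If they've engrafted, continue to week ten and take colon histology regardless of weight, since growing mice can gain despite colitis. Otherwise, restart with counted, purity-checked cells. For lab meeting, I'd say there is no overt disease yet and engraftment checks are next.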